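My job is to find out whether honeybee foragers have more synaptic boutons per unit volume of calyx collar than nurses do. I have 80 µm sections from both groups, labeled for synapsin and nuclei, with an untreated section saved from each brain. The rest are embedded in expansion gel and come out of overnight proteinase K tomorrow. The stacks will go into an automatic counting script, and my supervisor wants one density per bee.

Before expanding anything, I will put both groups through the primary and secondary antibodies a second time. The script can only count what stands above background. Gelation and digestion strip fluorescence, and expansion dilutes the remainder, so faint boutons could drop out and masquerade as low density. Digested tissue can still take up useful label.

That means PBS washes, then two days in 1:50 anti-synapsin with 0.2% Triton X-100 and 2% goat serum. After washing come two days in 1:250 secondary with 1% goat serum. Both incubations are in PBS at 4 °C. I will then wash and expand with six 15-minute water changes.

The improvement is not well quantified, so once-stained and no-primary gels will help me judge whether I am gaining boutons or background. I will also check that labeling holds up through the counted depth.

For each bee, E is the ratio of mean expanded to mean unexpanded nuclear diameter, from ten nuclei of one type per section. Tissue density is the count times E³, divided by the imaged gel volume.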